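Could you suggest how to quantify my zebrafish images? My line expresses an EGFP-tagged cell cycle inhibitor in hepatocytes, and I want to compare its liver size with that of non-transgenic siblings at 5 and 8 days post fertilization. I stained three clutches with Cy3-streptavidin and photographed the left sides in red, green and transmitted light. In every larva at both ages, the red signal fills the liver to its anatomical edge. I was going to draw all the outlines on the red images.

Trace the Cy3 outline in both genotypes at both ages, just as you intended.

That choice becomes unsafe when a transgene changes hepatocytes so that streptavidin, which detects their endogenous biotin, stops marking them. UHRF1 overexpression does this between days 5 and 7, making an existing liver look small or absent. In that case, transgenics are traced by EGFP after confirming that the labels agree at an earlier age. Your stain reaches the anatomical edge in every group at every age you are comparing, so you have no reason to switch labels.

Code the filenames and hide the green channel so that the tracer cannot see genotype. Apply the same orientation criteria to all larvae, outline the left lobe without gut or yolk, and convert pixels to square micrometers. Compare transgenics with siblings at each age, accounting for clutch, and give the difference with its confidence interval. Describe the measurement as projected left-lobe area from Cy3-streptavidin staining.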